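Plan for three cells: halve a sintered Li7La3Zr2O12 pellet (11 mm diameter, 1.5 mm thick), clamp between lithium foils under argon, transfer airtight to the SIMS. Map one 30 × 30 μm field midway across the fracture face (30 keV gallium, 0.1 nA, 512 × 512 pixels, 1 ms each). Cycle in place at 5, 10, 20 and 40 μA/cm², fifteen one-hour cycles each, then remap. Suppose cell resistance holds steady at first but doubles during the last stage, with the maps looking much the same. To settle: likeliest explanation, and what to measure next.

Cell resistance is the sum of the garnet's grain and grain-boundary resistances and those of the two lithium contacts. Stripping leaves vacancies in the lithium at the interface. If diffusion and creep cannot refill them, voids form and current crowds into the remaining contact, accelerating the loss. SIMS samples only the outer few nanometres, here in a field roughly 0.75 mm from either electrode.

Could the beam itself have changed the resistance? One map takes about 260 seconds, delivering 26 nC, or roughly 2 × 10^16 gallium ions per cm². That should erode on the order of 10 nm and implant gallium a few tens of nanometres deep. The field is only about 1/18,000 of the fracture face, and current flows through a cross-section of nearly 0.5 cm². Even if the irradiated skin became completely insulating, the resistance would not change measurably. The exposure also precedes some 45 hours of stable cycling. Beam damage can be set aside.

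The likeliest explanation is loss of lithium contact at one or both interfaces. Although 40 μA/cm² is modest, clamped foil may touch only a fraction of the ceramic, making the local current density much higher. Onset at the highest current fits this, and unchanged mid-face maps are just what it predicts. Lithium filaments penetrating the pellet would tend to lower resistance or short the cell.

Next, measure impedance spectra on all three cells, before cycling and after each stage, at constant temperature. Contact loss should enlarge the lower-frequency interfacial arc while leaving the bulk response nearly unchanged. Then rest the cells and increase the clamping pressure, since recovery would strongly support voids. Growth in the ceramic's own resistance without recovery would point towards cracking instead. Check the voltage traces for polarisation building within each half-cycle, and aim the next images at the two lithium–garnet boundaries.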